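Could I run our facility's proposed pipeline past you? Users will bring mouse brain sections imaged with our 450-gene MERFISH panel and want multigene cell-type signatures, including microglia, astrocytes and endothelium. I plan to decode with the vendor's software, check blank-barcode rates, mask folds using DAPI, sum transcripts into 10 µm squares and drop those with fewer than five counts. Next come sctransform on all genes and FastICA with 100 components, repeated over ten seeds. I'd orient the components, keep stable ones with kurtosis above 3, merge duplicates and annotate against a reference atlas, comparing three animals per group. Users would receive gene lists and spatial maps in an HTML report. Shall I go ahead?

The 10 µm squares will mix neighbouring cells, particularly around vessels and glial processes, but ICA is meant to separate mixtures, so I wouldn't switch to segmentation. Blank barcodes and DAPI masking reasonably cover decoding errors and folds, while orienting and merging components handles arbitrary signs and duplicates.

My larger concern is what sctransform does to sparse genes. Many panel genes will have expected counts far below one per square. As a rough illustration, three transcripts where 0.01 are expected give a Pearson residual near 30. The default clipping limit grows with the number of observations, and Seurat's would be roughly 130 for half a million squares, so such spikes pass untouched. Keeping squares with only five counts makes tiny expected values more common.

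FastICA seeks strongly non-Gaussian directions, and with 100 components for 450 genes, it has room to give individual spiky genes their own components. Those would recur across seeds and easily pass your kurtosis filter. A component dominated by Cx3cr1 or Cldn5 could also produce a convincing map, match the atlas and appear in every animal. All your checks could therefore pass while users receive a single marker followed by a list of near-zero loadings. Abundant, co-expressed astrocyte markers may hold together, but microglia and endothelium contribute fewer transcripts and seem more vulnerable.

Why are the counts so sparse to begin with? A 10 µm square usually holds a fragment of a cell, so it often catches one marker without its partners. Tighter clipping would shrink the spike but could not supply those partners. A 40 µm square collects about sixteen times as many transcripts and can contain a whole microglial cell body, letting its markers rise together. It also mixes more cells, but ICA can handle that as long as their proportions vary between squares.

I would change the bin width before launching. On one section, try 10, 20, 30, 40 and 60 µm, counting for each component the genes whose loadings lie at least three standard deviations from the mean. Adopt a width safely above the point where single-gene components multiply, provisionally 40 µm, at which microglia, astrocytes and endothelium each show several coherent markers.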